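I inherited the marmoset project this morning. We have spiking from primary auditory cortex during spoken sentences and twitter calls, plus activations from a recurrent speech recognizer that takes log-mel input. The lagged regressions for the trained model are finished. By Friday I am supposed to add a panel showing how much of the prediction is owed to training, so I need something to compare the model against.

The familiar move would be to scramble each layer's weights, but that could leave me with something worse than a network that never learned. Big trained weights in the wrong places may saturate units and discard acoustic detail that small initial weights pass along. My panel would credit that damage to training.

I'll call the model constructor with its defaults instead, for five seeds, and skip the checkpoint entirely, including its normalization statistics. The log-mel front end stays as it is. The panel will show trained minus freshly initialized scores.

Before I trust it, I need a regression on the log-mel input itself, with identical lags. The first untrained layers ought to land near that score. If they are far beneath it, I'll hunt for silent or saturated units.

I'll also plot whichever of a cochleagram and log-mel does better on validation data. With spectrogram input, a modest training benefit wouldn't surprise me. There is little direct evidence on what scrambling costs, so if anyone wants that control, I'll measure its shortfall separately for calls and sentences.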